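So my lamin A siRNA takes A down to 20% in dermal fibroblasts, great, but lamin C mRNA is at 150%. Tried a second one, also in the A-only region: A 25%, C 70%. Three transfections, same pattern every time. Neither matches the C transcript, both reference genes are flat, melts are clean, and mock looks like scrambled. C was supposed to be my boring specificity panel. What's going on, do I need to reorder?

No need to reorder on this alone. Your C shifts look real: an siRNA against one isoform often reproducibly raises or lowers the others, in a direction that depends on the siRNA and usually by less than the target changes. What you need is for A to fall both absolutely and relative to C, and both of yours pass. The A/C ratio drops to 0.13 of control with the first and 0.36 with the second. Report A, C and the ratio for each siRNA, and add a shared-region qPCR to check that total LMNA fits.

The cause is uncertain, and loss of A alone can't explain opposite shifts. A and C come from the same pre-mRNA, so compensation may contribute, or an siRNA could affect processing at its binding site. A seed match to a regulator of LMNA transcription or processing could also do it.

Blot your next transfection with a lamin A/C antibody at 72 to 96 hours, or later if A lingers, since lamins turn over slowly. It shows both isoforms in one lane, and C protein may barely move.

Then compare phenotypes, where the opposite shifts help you. If both siRNAs give the same result whether C rises or falls, that supports loss of A as the cause, especially if knocking down C gives something different.

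If they disagree, C or an off-target effect may be contributing. Run the pair at 0.3, 1, 3 and 10 nM alongside your usual dose, keeping the harvest time the same, since seed effects often fade before knockdown does. For a direct test, use C911 controls. These have bases 9 to 11 swapped for their complements, so they keep the seed but largely lose cleavage. If the phenotype or C shift persists with A intact, it's off-target.

To settle a disagreement or support a key claim, add two more A-only siRNAs with different seeds, ideally chemically modified to reduce off-targeting, and test them individually. The lamin A 3′ UTR gives you plenty of room. Measure C with each, as they may move it too.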